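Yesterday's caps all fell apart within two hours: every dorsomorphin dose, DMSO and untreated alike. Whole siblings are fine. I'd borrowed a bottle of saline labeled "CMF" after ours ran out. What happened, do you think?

It was almost certainly the saline. CMF means calcium- and magnesium-free, and it's used to dissociate caps, because cadherins need calcium to hold cells together. That explains why the untreated caps went too. Whole embryos are protected by their sealed outer layer.

Repeat with fresh caps in a calcium-containing saline, such as 0.5 to 1× MMR or 1× Steinberg's, with gentamicin. If CMF is all you have, check that it contains no EDTA or EGTA, then add calcium chloride and magnesium chloride to about 1 mM each.

Try a few spare caps first, which should round up within an hour, and remake your drug dilutions in the new saline. Yesterday's run tells you nothing about dorsomorphin, so keep the same doses.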